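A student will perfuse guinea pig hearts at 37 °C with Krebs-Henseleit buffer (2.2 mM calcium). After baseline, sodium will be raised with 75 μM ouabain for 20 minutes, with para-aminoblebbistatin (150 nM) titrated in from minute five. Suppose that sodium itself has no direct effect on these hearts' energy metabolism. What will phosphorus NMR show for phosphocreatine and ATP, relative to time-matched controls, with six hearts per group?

If sodium has no direct metabolic effect and contraction is held steady, I might expect phosphocreatine and ATP to match the controls. That depends on ouabain producing a moderate, tolerable sodium rise, so I need to consider the species. A dose of 75 µM suits the rat, whose main cardiac sodium pump isoform is unusually resistant. Guinea pig pumps are far more sensitive, with inotropy at a few tenths of a micromolar and toxicity at roughly one to a few micromolar. Here the pump should be almost completely blocked.

What follows from that? As sodium climbs, sodium/calcium exchange stops clearing calcium and can bring it in, with 2.2 mM available outside. A small calcium rise might be absorbed without any NMR change, but this will be severe overload. I expect brief inotropy, then arrhythmia and contracture, probably within minutes. Calcium pumping and myosin will consume ATP while calcium-loaded mitochondria make it less effectively, and contracture will restrict coronary flow. The ATP saved by stopping the sodium pump is too small to compensate.

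Could para-aminoblebbistatin protect the hearts? It would need to suppress most myosin activity, yet 150 nM is well below its micromolar half-inhibitory concentration. It also arrives five minutes late and does nothing to stop calcium entry or electrical instability.

I therefore expect phosphocreatine to fall early and steeply, probably by half or more as a rough estimate, with ATP declining afterwards, inorganic phosphate rising and pH falling. Controls should stay stable. This would reflect glycoside poisoning and calcium overload, and would not demonstrate a direct metabolic action of sodium. The student should first titrate ouabain from about 0.1 µM towards 1 µM, monitoring sodium, rhythm and diastolic pressure, or use rat hearts for this dose.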